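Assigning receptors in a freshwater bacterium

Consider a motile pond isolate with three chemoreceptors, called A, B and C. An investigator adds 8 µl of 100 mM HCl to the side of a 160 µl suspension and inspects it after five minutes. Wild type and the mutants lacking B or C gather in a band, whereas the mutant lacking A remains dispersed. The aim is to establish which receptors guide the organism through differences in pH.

Receptor assignment requires a local gradient at constant background pH. Here the mixed dose, calculated as stock concentration × added volume / total volume, is 4.8 mM, enough to acidify a weakly buffered suspension throughout. Cells lacking A may therefore navigate normally yet fail to band during prolonged acid exposure. Complementation and buffering controls leave this ambiguity intact.

1. Titrate fresh and spent medium to find the pH at that dose.
2. Supply 25–100 mM HCl through a microinjection needle at about 0.4 picoliters per minute into 270 µl of fresh suspension.
3. Film from five seconds before insertion until 30 seconds afterward. Wild type should clear in roughly ten seconds, while motile, nonchemotactic cells should remain dispersed.
4. Plot 100 × swimmer count / mean preinsertion count for at least three movies per strain.
5. Test all single, double and triple deletions, since B and C may substitute for each other.

Evidence that band assays misassign receptors comes from one species, and bulk acidification is the likely but unproven cause. Running both assays shows whether they disagree in this isolate.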